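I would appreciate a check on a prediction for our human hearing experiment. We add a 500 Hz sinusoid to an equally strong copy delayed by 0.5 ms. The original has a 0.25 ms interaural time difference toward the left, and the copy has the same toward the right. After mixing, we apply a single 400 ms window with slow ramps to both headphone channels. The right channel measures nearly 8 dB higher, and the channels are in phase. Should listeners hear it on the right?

Yes, predict the right. A low-frequency level reading can mislead when a broadband noise overlaps its delayed copy. In that case, level differences can alternate across the spectrum, while timing during rising within-band envelopes favors the leading sound.

Your stimulus is a single sinusoid, windowed after mixing. It has no other bands to contradict the level cue, no random envelope fluctuations, and no earlier onset in either ear. Each ear simply receives the same tone at a different amplitude.

Go ahead with the standard calculation. For frequency f, delay D and interaural difference T, the left gain is 2|cos(πf(D+T))|, or about 0.77. The right gain is 2|cos(πf(D−T))|, or about 1.85. Their ratio corresponds to 7.7 dB, which agrees with your measurement, and the matching phases supply no sideways timing cue.

Calibrate both earphones at 500 Hz, include mirrored trials to reveal response bias, and collect the judgments as planned. If you need to know how far right the image lies, have listeners match it with an adjustable reference.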